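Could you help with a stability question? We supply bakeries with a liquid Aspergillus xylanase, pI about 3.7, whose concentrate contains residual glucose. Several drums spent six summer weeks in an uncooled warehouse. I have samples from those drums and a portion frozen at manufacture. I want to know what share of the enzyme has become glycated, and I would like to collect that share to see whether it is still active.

Separate it on a boronate column, and spend your first day getting the loading salt right. With such an acidic enzyme, the familiar 250 mM ammonium acetate or added magnesium can pull unglycated xylanase into your supposedly glycated pool.

1. Clean up both samples by size exclusion.
2. Load in plain 100 mM ammonium acetate, pH 8.6, which should still catch most glycated xylanase. Try neighboring concentrations with both samples, going as low as consistent replicates allow to shrink the frozen portion's bound peak.
3. Elute with 400 mM sorbitol in that buffer, confirming that more releases no extra enzyme.
4. Report bound / (bound + flow-through) from blank-corrected 280 nm areas for both samples.
5. Obtain intact masses, since this recipe has support from just one enzyme and column type. Revisit higher salt only if much +162 Da material escapes. Watch for a heat-induced −18 Da form, which can bind without sugar and survives control subtraction.
6. Acidify activity fractions immediately with acetic acid to limit alkaline damage. Loading below pH 6.5 is no alternative, because binding is lost.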